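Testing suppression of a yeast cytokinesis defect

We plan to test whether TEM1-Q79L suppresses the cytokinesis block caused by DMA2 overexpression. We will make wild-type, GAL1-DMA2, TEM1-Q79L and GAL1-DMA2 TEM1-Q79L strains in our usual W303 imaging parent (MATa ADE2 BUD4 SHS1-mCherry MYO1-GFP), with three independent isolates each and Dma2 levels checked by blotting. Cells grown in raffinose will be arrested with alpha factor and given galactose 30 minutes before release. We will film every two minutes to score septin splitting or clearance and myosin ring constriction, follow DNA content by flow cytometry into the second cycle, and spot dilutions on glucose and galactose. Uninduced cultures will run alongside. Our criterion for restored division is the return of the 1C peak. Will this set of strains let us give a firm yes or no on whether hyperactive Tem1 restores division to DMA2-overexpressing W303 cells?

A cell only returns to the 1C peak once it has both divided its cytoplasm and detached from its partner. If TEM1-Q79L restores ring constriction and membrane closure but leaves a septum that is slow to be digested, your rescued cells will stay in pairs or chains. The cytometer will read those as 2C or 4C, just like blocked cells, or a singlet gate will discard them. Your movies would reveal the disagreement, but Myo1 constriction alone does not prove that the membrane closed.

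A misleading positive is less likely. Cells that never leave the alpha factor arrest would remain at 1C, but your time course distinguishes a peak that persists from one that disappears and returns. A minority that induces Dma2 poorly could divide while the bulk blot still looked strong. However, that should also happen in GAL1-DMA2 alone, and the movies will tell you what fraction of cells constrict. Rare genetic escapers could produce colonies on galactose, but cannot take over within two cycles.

Do these strains represent W303, though? Your parent is BUD4, whereas ordinary W303 carries a frameshift that truncates the protein. Full-length Bud4 stabilizes split septin rings, which helps filming, but it also acts at the neck during the very process you hope to rescue. Hyperactive Tem1 might restore complete division with one allele and only some steps with the other. All your isolates and controls share the repair, so their agreement could not reveal that dependence.

This set can therefore answer only for your BUD4 derivative. Build the same four genotypes with the native truncated allele too, keeping the same tags, and run all eight together. A deletion would not substitute, since the truncated protein may retain some function. Confirm that GAL1-DMA2 alone blocks division in each background, then score septin clearance, constriction, the 1C peak and growth separately, using zymolyase to test for delayed separation wherever rings constrict but cells stay joined. If the backgrounds disagree, report which steps are rescued with which allele.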